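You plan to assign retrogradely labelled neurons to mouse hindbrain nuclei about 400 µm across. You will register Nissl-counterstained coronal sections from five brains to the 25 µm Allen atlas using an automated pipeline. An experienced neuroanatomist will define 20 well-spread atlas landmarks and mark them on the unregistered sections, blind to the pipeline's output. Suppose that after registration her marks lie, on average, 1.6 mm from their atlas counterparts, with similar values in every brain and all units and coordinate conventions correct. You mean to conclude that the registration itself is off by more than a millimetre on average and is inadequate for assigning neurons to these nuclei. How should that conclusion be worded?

The measured distance contains the neuroanatomist's placement error as well as the pipeline's error, so what matters is how much she could plausibly contribute. Even if her errors all pointed in the most unfavourable direction, they would have to average at least 0.6 mm to bring the true registration error down to a millimetre. An expert locating landmarks of her own choosing should be uncertain by something nearer 0.1 to 0.2 mm. A consistent personal bias could recur across five brains, but one that large across 20 landmarks is implausible.

The sections carry shrinkage, distortion and a cutting angle, but correcting those is the registration's job, so whatever remains counts against it. Section spacing limits her rostrocaudal precision, though ordinary spacing falls well short of explaining this discrepancy. Nissl contrast differs from that of the atlas template and could shift a perceived boundary slightly. The 25 µm voxels contribute almost nothing.

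Her marks could have been influenced by the pipeline had she seen its output, but she works blind on unregistered sections. Units and coordinate conventions are given as correct, and the agreement among brains excludes one failed specimen inflating the mean.

Well-spread landmarks describe overall performance, so they do not give the exact error at each nucleus. Your claim is about the average, however, and the discrepancy is four times a nucleus's width, when a shift of about 200 µm would carry a central neuron outside it. No reasonable allowance closes that gap.

State it directly, as you can be very confident on these figures: "Across five brains, landmarks placed blind by an experienced neuroanatomist lay a mean of 1.6 mm from their atlas counterparts after registration. The registration is therefore in error by more than 1 mm on average and is inadequate for assigning neurons to hindbrain nuclei about 400 µm across."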